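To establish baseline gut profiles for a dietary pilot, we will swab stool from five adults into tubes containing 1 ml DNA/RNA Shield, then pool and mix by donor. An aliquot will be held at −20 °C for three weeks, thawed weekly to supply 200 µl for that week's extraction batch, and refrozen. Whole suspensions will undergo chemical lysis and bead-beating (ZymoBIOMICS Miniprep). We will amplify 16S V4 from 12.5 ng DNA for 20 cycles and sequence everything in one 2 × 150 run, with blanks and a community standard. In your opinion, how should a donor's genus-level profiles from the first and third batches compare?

Let's follow a bacterium off the swab. As the stool disperses in Shield, the cell is inactivated and its nucleases are denatured. We then freeze it and thaw it up to three times. Could it grow during those spells on the bench, or have its DNA digested? In untreated stool that could shift the proportions, but here the preservative is still working at every thaw.

Next we ask whether freezing breaks it open. It might, especially if it is a fragile Gram-negative cell, and that would matter if we pelleted the cells and discarded the liquid. But we extract whole suspension, so released DNA comes along, while tough cells meet the same beads in every batch. To lose the signal, we would need breaks frequent enough to interrupt a target of roughly 300 bases, and more in some genera than others. Two extra thaws are very unlikely to do that.

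We should therefore see closely matching first and third profiles, with the same dominant genera in similar proportions and differences far smaller than those between donors. Rare genera may flicker around the detection limit. We just mix well before each withdrawal and start with comfortably more than 600 µl.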